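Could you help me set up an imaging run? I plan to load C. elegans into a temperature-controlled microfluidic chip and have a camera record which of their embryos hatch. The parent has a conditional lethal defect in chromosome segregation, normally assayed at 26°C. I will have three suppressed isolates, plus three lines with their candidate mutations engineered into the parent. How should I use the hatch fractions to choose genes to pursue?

Allow for a second chip temperature. A real suppressor engineered into the parent can look almost dead at the standard setting yet rescue clearly half a degree lower. The evidence is one worm allele affecting a centriole duplication mutant, so see whether your lines behave that way.

Run at 26°C, and accept any line that clearly rescues. Try the others near 25.5°C, treating that as a first guess. Measure the temperature at the chambers themselves.

Load unedited parent in every run, because a cooler chip may improve its hatching as well. Compare each line with that run's parent fraction. For a candidate that is harmful alone, compare with the parent fraction multiplied by the candidate-only fraction.

For lines still negative, edit the candidate back to wild type in its isolate, then image reverted and unreverted animals together at 26°C. Lost rescue means the isolate needs that mutation.

Pursue lines that clearly rescue only on the cooler chip as partial suppressors, along with any candidate whose reversion abolishes or clearly weakens rescue. Set aside those that fail every test.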